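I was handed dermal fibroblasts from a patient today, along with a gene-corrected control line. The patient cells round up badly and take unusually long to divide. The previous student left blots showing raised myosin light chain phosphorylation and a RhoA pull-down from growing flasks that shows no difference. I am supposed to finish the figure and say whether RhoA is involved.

Since the defect appears at division, I need RhoA activity from cells about to divide. Those flasks mostly held cells in other phases, which could bury a G2 increase.

I'll repeat the pull-down on G2-arrested cells (RO-3306, starting near 9 µM for 16–20 hours), alongside double-thymidine and vehicle-only flasks. After checking that DNA profiles match, I'll lyse without release and compare patient with corrected cells for each treatment. G2 is only a lead borrowed from Rac1-deficient kidney cells, so I'll also see whether Y-27632 improves rounding without any arrest.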